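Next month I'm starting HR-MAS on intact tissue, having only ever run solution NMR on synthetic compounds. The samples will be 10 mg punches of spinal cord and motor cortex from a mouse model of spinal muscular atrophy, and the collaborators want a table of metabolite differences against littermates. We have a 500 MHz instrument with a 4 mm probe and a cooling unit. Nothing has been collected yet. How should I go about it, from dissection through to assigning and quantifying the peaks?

I'd run cold, short CPMG experiments on snap-frozen tissue, after practising on spare samples. The big change from synthetic compounds is that tissue keeps metabolising, so consistent timing matters most.

1. Aim for 8 to 10 mice per genotype, matched for age, sex and collection time. Record body weight, since affected mice often feed poorly. If they are pups, check that each region actually yields 10 mg.
2. Use the same killing method and dissection order, and keep the cord level and proportion of grey matter consistent. Freeze in liquid nitrogen within a few minutes, and store at −80 °C. Avoid embedding medium and ethanol on tools, as both give large peaks.
3. Weigh and load the tissue cold into a 12 µL rotor or disposable insert, filling the remaining space with cold D2O saline and avoiding bubbles. Randomise the run order.
4. Set the magic angle with KBr and calibrate temperature with methanol while spinning, because spinning heats the sample. Use about 4 °C and 5 kHz, which puts sidebands outside the metabolite region.
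5. Shim, calibrate the 90° pulse, and acquire presaturated CPMG with 30 to 60 ms total echo time, rotor-synchronised delays, a 5 s recycle time and 128 to 256 scans. Add a presaturated 1D NOESY for lipids, keeping each run under an hour.
6. Reference to creatine at 3.03 ppm, since TSP binds protein. Assign using HMDB plus TOCSY and HSQC on spare tissue. Expect NAA at 2.01, lactate at 1.33, cholines around 3.2 and myo-inositol at 4.05 ppm. Glycine is abundant in cord grey matter and gives a singlet at 3.56 ppm, beside myo-inositol's 3.52 ppm multiplet, so fit both and check any myo-inositol change at 4.05 ppm.
7. Fit peaks with Chenomx or similar and apply probabilistic quotient normalisation. For concentrations, use ERETIC with tissue weight and relaxation corrections.
8. Tabulate fold changes, confidence intervals and FDR-adjusted p values by region, accounting for litter.

Treat lactate, glucose, alanine and GABA cautiously because they change after death, and report creatine and phosphocreatine together. If the tissue needn't stay intact, extracts in solution NMR offer sharper lines and easier quantification, although 10 mg needs longer acquisitions.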